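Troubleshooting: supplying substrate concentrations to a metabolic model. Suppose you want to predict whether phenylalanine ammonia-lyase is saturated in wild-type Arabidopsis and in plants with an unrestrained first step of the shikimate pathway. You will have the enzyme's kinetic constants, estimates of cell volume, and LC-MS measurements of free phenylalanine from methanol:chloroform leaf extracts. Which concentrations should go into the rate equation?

These readings arise from native phenylalanine plus converted arogenate, about half of which becomes phenylalanine during unbuffered preparation. Arogenate-rich leaves read up to sixfold high, overstating saturation.

Keep samples cold, separate phases with 1% 2-amino-2-methyl-1-propanol at pH 10, and redissolve in 80% methanol with 1 mM NaOH, which limits conversion to 1–5%. Resolve the compounds and assign phenylalanine by its standard's retention time, since arogenate produces the same ions after the column.

Run split extracts of both genotypes through both preparations. If water raises phenylalanine but not tyrosine or tryptophan, give the model only alkaline values.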